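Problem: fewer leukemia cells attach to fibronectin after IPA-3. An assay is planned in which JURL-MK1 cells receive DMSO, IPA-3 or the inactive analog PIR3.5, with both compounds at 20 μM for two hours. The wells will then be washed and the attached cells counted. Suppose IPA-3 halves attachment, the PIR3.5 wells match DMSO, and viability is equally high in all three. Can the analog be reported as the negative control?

The PIR3.5 wells match vehicle in both survival and attachment, in the very cells and conditions being assayed. That is what a usable control needs. The analog becomes misleading when it kills on its own, as it can in HL-60, where 48 hours at 20 μM leaves roughly 90% dead. Here it is doing no such harm, and two hours at this dose hardly affects fibronectin adhesion in lines that tolerate it. Report PIR3.5 as the negative control, and describe the reduced attachment as an effect of IPA-3 that its analog does not share.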